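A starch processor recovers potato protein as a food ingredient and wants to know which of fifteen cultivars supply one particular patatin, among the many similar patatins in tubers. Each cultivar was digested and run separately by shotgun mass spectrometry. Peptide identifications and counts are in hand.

Observed signal equals real protein plus background. Real protein yields strong peptides along its length, whereas background yields weak, scattered ones, sometimes several "unique" ones. Requiring two therefore overcalls presence, and requiring zero may never establish absence.

So measure both spread and strength. Using peptides exclusive to this patatin, divide the residues covered in each cultivar by those covered in any cultivar. Plot this against their mean count. Nearly complete, strong signal indicates presence, and patchy traces indicate probable absence. Error rates are unknown, so confirm representative calls by sequencing.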